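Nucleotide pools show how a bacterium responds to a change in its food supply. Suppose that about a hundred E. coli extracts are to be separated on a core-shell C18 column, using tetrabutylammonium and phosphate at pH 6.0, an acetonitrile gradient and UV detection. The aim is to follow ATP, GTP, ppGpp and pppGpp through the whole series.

Give ppGpp and pppGpp their own anion-exchange run, because ion-pair UV measurement of them is unreliable even on a clean column. Expect basal pppGpp to escape both methods.

On at least one such C18 packing, ppGpp also splits after 30–50 injections. This resembles wear, yet the column reportedly lasts about 250 runs. Washing with 50 mM EDTA at pH 8.0 restores the shape. Confirm pH tolerance, rinse with mostly water before and after, and try washing every 20–25 injections. Keep the washed column for ATP and GTP.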